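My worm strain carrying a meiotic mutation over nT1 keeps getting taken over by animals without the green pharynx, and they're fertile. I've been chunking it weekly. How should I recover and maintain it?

Most likely, a rare recombination or segregation event has produced animals with a wild-type copy of your gene, and chunking lets them outgrow the balanced heterozygotes, which lose many embryos to aneuploidy. Wild-type contamination would look the same. Alternatively, if your allele is mild, true homozygotes may be fertile enough to take over. Genotyping a few fertile non-green animals will tell you whether they carry the wild-type allele.

To recover the strain:

- Single 10 to 20 green L4 hermaphrodites, which won't have mated yet, from your oldest good plate.
- From each line, single several non-green L4 progeny and check the phenotype. Strong meiotic mutants typically lay plenty of eggs, but most die and the survivors include many males.
- Keep two or three lines that segregate correctly, and confirm the allele by PCR or sequencing, since green only reports the balancer.
- If none passes, thaw an early stock or request the strain again.

From then on, pick about five green L4s each generation instead of chunking, and recheck their non-green siblings monthly and before experiments. Some non-green animals should always appear, as these are your homozygotes.

Freeze several vials as soon as a line checks out, and keep a sealed, starved plate at 15°C as a short-term backup.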